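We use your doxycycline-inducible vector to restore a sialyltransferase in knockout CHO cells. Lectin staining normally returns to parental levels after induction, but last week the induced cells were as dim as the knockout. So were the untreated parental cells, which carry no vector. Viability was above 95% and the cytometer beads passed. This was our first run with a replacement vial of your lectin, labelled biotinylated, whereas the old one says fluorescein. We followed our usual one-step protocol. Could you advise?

The replacement lectin is almost certainly the cause. Your old lectin carried fluorescein, whereas the biotinylated version has no fluorophore and gives no signal in a one-step stain. That explains why the parental cells were also dim, and nothing here suggests a problem with the vector or induction.

You can use the new vial by adding fluorescent streptavidin. Incubate the cells with lectin as usual, wash twice, then stain with streptavidin for 20 to 30 minutes on ice in the dark. Around 1 to 5 µg/ml is a reasonable starting range, and a fluorescein or Alexa Fluor 488 conjugate lets you keep the same channel. Wash twice more before reading. Use a buffer containing biotin-free BSA and no medium or serum, since free biotin blocks streptavidin and serum glycoproteins compete for the lectin.

Before repeating the experiment, test parental and knockout cells with a short lectin titration, for example 1, 2.5, 5 and 10 µg/ml, including unstained and streptavidin-only controls. Choose the concentration that separates them best without clumping. If any old lectin remains, run it alongside as a positive control. Two-step staining may be brighter, so reset your gates and compare induced cells with parental cells from the same run.

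If the parental cells remain dim, check that both vials name exactly the same lectin. MAL I and MAL II have different binding preferences, and SNA recognises alpha-2,6-linked sialic acid, which ordinary CHO cells essentially lack. If the names match, check the streptavidin against a biotinylated reagent known to work, and send us the lot numbers and your plots.

If you prefer to keep the one-step protocol, the fluorescein conjugate is the version to reorder, and it is the better choice for comparison with your earlier data. If that is what you ordered, please send us the order details so we can look into the substitution.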